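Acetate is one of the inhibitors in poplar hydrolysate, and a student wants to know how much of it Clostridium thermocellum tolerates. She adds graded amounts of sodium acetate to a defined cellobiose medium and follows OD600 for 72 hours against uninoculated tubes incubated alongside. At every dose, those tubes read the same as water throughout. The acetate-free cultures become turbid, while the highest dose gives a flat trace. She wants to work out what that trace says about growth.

Each reading sums cell turbidity and medium absorbance, so after blanking:

Observed OD change = turbidity gained − background absorbance lost.

In brown hydrolysate, cells can lighten the liquid enough to cancel their own turbidity, and each culture then needs its own supernatant as a blank. The loss, however, cannot exceed the medium's absorbance. This medium reads like water, so the last term is effectively zero and the observed change equals turbidity gained.

She should keep her ordinary blanks and report a trace that stays within replicate noise as no detectable growth over 72 hours.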